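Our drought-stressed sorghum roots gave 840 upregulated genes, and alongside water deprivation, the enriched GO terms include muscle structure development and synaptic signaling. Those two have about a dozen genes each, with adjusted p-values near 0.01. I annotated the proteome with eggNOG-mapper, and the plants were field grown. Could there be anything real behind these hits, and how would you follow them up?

These are almost certainly animal annotations transferred to conserved plant genes, since eggNOG-mapper can borrow terms from distant orthologs. The genes may still be real drought responders: glutamate receptor-like channels and vesicle trafficking proteins can attract synaptic terms, and actins and myosins attract muscle terms.

1. Check the genes behind both terms with InterProScan and their best rice or Arabidopsis hits. One duplicated family could explain each enrichment.
2. Rerun eggNOG-mapper with the taxonomic scope and target taxa restricted to Viridiplantae. Map leftover animal terms to their most specific plant-valid ancestors. Use GO taxon constraints to flag terms for review, since deleting whole branches also removes real root epidermis functions. Phytozome's sorghum annotation is a good alternative.
3. Repeat the enrichment using root-expressed genes as background, and report surviving signals under their plant functions.

Soil animal contamination is only worth pursuing if your proteome came from a de novo transcriptome and these genes best match animals.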